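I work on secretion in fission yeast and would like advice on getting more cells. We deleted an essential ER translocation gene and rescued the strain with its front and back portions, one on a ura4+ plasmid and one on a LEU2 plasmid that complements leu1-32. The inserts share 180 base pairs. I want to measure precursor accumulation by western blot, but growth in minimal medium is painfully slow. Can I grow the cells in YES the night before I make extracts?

Stay in EMM without uracil or leucine, on plates and in every flask, especially on that last night. In YES, a cell that recombines the two inserts into a complete gene can drop a plasmid and outgrow its neighbours. Being essential does not protect the split arrangement. Intact protein can return overnight, and you would underestimate precursor accumulation.

To get enough cells, use larger cultures and start earlier. Measure the doubling time in selective glucose medium at 30°C, then multiply it by log2(target OD/starting OD). At seven hours per doubling, going from 0.0625 to 0.5 takes 21 hours. Harvest in log phase, and grow a full-length control with both markers in the same EMM.

Probe every extract alongside that control with antibodies recognising both portions. Throw out any showing the complete protein, and be suspicious of cultures that suddenly speed up.

This advice rests on limited experience in budding yeast, with recombination as the presumed cause. Selection could also spare recombinants that keep both markers, so the blot is your test of whether it works in your strain.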